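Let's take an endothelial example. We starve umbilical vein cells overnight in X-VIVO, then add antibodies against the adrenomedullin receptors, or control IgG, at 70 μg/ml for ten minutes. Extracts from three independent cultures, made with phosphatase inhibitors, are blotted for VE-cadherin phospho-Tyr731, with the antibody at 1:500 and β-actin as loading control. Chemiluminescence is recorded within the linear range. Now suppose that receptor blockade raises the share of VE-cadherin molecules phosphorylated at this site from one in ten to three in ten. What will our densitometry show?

A phospho-specific antibody reports how many molecules in a lane carry the phosphorylated site. Within the linear range, band intensity is therefore proportional to the amount of VE-cadherin loaded multiplied by the fraction phosphorylated at Tyr731. The phosphatase inhibitors preserve that fraction during extraction, and dividing by β-actin corrects for differences in how much extract we load.

Actin does not tell us how much VE-cadherin each cell contains, so we might wonder whether a change in abundance could distort the comparison. For that to matter, the cells would have to make or destroy a substantial part of their VE-cadherin during treatment. We treat for only ten minutes, whereas the protein turns over on a timescale of hours. Some may leave the junctions and be internalised in that time, but it will still be in the extract. Both groups also share the same overnight starvation, so any slow change affects them equally. We can take VE-cadherin per cell as essentially constant.

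The signal then follows the phosphorylated fraction, and 0.3 divided by 0.1 is three. Our densitometry will show a phospho-Tyr731 band, at about 130 kDa, that is roughly three times as intense after receptor blockade as with control IgG, while actin stays level. With the control normalised to 1, the three treated cultures should scatter around 3. We read out this fold change, since the blot does not reveal the underlying percentages.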